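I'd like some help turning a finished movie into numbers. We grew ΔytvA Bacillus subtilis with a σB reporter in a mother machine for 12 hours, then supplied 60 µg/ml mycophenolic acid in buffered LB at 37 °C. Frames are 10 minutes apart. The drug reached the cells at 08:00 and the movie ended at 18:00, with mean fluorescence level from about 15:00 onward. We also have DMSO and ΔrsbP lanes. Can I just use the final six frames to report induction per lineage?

Average the final six frames for each lineage and subtract that lineage's pretreatment mean. This ordinary endpoint measurement is right for your movie.

Endpoints mislead with mycophenolic acid when they are taken during its slow rise. It needs around 190 minutes to reach half-maximal signal, compared with around 20 for the transient response to 40 µM CCCP, so a reading in the first few hours understates induction. Your final frames fall more than nine hours after arrival, and the mean had already been level for about two hours by then. You need neither a longer run nor a timing correction.

1. Segment and track the mother cells, and extract mean fluorescence per cell with the same background subtraction in every lane.
2. Calculate each baseline from the six frames immediately before 08:00, when the cells were growing steadily without drug.
3. Calculate each endpoint from the frames at 17:10 through 18:00. Induction is the endpoint mean minus the baseline mean. Averaging is preferable to picking the brightest frame, which favors noise.
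4. Process the DMSO and ΔrsbP lanes over the same clock times. Both should show little induction if the increase is caused by the drug acting through the energy stress pathway.
5. Flag dying cells and crowded channels, which can look falsely bright. Calculate the summary with and without them, and state how many lineages were flagged.
6. Measure elongation over the baseline and endpoint windows. Hours of nucleotide depletion affect growth, and readers will want to see that beside the fluorescence.
7. Plot the distribution of lineage values with its mean and spread. Use independent chip runs as the replicates for any statistical comparison.

Describe the result as plateau reporter induction after nine to ten hours of exposure. Avoid concluding from smooth traces that σB never pulses, because reporter maturation could conceal rapid fluctuations.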